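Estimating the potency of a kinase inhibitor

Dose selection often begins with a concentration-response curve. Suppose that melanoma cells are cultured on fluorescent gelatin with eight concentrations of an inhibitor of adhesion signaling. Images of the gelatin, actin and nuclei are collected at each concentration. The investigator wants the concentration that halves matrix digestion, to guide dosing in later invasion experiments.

Most people would first fit a curve to dark area per cell. However, altered adhesion can make cells rip the coating, adding dark area that flattens or reverses the curve.

Inspect raw images at every dose before fitting. Outline sharp gaps adjoining bright, bunched gelatin, and report them separately. Exclude these gaps and folds before background correction and thresholding, then fit digested area per nucleus from the remaining regions. Report inseparable doses as unquantifiable. These visual criteria are unvalidated, so check doubtful gaps with the metalloprotease inhibitor GM6001, under which tears should persist.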